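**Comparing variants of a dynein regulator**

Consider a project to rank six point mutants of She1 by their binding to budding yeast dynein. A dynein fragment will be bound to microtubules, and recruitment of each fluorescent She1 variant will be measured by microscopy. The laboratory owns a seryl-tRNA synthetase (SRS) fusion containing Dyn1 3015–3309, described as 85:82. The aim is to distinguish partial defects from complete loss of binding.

Ranking defects requires a good wild-type signal, and the choice of fusion affects that signal directly. Residue boundaries are a better guide than names. Dyn1 3019–3309 has the 85:82 alignment of stalk helices, whereas the four additional residues in 3015–3309 produce the weak 89:82 alignment.

The standard choice is instead a graft of Dyn1 3097–3220, inserted directly between 23 residues of the outgoing helix and 29 of the return helix of SRS, globular body included. The 3015–3309 fusion binds microtubules some nine times more weakly. Adding more does not close the gap in recruitment, because it attracts less She1 even at matched occupancy. The graft likely favors the strong-binding conformation that She1 prefers.

Since She1 binds tubulin's tails by itself, remove them from taxol-stabilized microtubules with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C. Then compare variants at one She1 concentration and equal bound fusion.

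Questions involving the native stalk call for 3019–3309, cross-linked through K3077C/A3250C under non-reducing conditions. For ranking these mutants, choose the graft.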